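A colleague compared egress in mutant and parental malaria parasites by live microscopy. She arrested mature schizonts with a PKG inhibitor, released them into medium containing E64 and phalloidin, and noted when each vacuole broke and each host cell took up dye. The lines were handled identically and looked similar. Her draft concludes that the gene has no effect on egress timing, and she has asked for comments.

That conclusion needs measurements made without E64. Both scored events still happen under the drug, but can take around twice as long and become more scattered. Identical handling offers no protection, because the gene might act through the proteases E64 inhibits.

She should repeat the washout without it, pick the recording length from a half-hour pilot, and compare those times. E64 belongs in its own arm.

Findings differ among laboratories, and masking has limited support, so she should test across independent repeats whether adding E64 changes the gap between her lines.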